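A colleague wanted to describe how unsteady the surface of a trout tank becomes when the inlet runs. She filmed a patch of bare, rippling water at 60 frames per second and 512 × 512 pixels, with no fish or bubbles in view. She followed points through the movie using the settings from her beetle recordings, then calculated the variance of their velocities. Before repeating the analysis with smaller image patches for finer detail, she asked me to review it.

Small windows are the usual way to keep Kanade-Lucas-Tomasi tracking local, but on water even the default 31 × 31 window can jump to a similar ripple, inflating the variance. She should enlarge it to about 129 × 129 pixels to pool many ripples, and use one pyramid level to keep the search nearby. She should also relax the forward-backward threshold to about 8 pixels, since 0.25 can reject most water tracks. These values are informally tuned and sacrifice fine detail, so she should check tracks overlaid on the movie.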